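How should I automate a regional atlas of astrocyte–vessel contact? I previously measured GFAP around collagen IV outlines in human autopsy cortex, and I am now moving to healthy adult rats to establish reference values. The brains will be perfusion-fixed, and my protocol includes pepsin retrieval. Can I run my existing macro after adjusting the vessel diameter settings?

The move to perfusion-fixed rat brain is what matters. Even in healthy animals after pepsin, vessels with the densest GFAP often show little collagen IV, so your macro would tend to skip them and report low values. Support for this is limited, so check each region against an independent vessel label. Verify that the label is continuous and leaves GFAP intact, since mouse tissue can show incomplete tomato lectin labeling or reduced GFAP after fluorescent gelatin. Then segment that channel and report the fraction of its surface within a fixed distance of GFAP.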